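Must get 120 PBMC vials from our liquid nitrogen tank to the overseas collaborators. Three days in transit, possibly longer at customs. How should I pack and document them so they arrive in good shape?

Use a liquid nitrogen dry shipper with at least ten days' hold time and a specialist courier who handles customs.

1. Confirm consent, the transfer agreement and import/export permits before booking.
2. Have a trained shipper classify the cells as exempt human specimens or, if potentially infectious, UN3373 under Packing Instruction 650.
3. Charge the shipper for 24 hours or as specified, check nitrogen loss by weight, and pour off free liquid.
4. Transfer vials quickly into precooled boxes, with cryogenic-rated secondary packaging and absorbent. Add a temperature logger and upright labels, since tipping shortens hold time.
5. Include the manifest, box map, customs invoice, permits and contacts, and email copies ahead.
6. Dispatch on Monday, avoiding holidays.

If the samples are irreplaceable, split each donor's vials between two shipments, sending the second once the first arrives safely.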